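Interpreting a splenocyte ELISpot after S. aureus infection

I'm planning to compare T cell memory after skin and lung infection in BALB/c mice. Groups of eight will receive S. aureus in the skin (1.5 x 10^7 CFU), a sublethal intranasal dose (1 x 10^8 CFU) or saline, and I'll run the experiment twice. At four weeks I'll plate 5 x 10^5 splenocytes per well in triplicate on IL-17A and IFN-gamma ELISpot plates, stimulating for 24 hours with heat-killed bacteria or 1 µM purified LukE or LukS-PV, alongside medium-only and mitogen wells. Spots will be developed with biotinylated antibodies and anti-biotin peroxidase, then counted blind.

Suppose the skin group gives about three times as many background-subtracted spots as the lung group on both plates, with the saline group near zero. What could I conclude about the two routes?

You could conclude that, at these doses, skin infection leaves a larger splenic IL-17A and IFN-gamma recall response to S. aureus at four weeks than lung infection does, by about threefold per cell plated. Provided it holds across mice in both experiments, that is good evidence of stronger systemic Th17- and Th1-type memory after skin infection.

The near-zero saline group shows that the spots depend on previous infection, and the medium wells account for spontaneous secretion. Responses to purified LukE or LukS-PV support antigen specificity, while the mitogen wells show whether cells from both groups can respond. The skin group also received roughly sevenfold fewer bacteria, so a larger inoculum cannot explain its advantage.

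The plates will miss memory cells that make only other cytokines, such as IL-4. For that to reverse the comparison, lung infection would have to favour a large population making neither of your cytokines. IL-17A and IFN-gamma represent the main effector T cell responses expected against S. aureus at both sites, and they fall together here, giving no sign that one response has simply been traded for another. Uncounted cells would also leave the difference in these two responses intact, so you do not need a wider panel to draw this conclusion.

Report each cytokine and stimulus as spots per million splenocytes, averaging the triplicate wells and using the mouse as the replicate.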